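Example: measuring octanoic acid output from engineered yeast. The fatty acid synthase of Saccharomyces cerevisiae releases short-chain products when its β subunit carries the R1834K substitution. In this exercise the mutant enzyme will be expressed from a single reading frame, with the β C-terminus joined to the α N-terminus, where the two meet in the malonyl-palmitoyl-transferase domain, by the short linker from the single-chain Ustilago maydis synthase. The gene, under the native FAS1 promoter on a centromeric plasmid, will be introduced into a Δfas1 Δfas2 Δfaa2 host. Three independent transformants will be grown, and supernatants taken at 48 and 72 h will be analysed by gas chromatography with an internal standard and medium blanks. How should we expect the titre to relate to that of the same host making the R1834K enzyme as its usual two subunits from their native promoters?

The first concern is that the linker lies within the malonyl-palmitoyl-transferase domain, which also carries R1834K. To cut the titre substantially, it would have to distort that domain or obstruct assembly of the barrel. However, the yeast domain is already built from the end of β and the start of α, so those termini lie together in the native enzyme. Ustilago maydis makes the same architecture as one chain, and its linker bridges the equivalent position. Serious misfolding is therefore unlikely, and growth of this host without added fatty acids would confirm that the fusion works.

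The second concern is that the constructs differ in more than the linker. In the split version, α comes from its own FAS2 promoter, is subject to separate regulation and must find β during translation, with unpartnered subunits being degraded. The fusion puts both under the FAS1 promoter, fixes their ratio at one to one and removes that search. A chain of roughly 3,900 residues takes longer to translate, but needs the same total synthesis per active unit. These differences do not cancel, and on balance they should favour assembled enzyme. If the split genes sit on two plasmids, unequal copy number and plasmid loss would favour the fusion further.

Other influences are largely shared. Both strains have the same chain-length mutation, lack competing wild-type synthase and lack Faa2-dependent degradation, while the internal standard corrects recovery of the same analyte.

The fusion should therefore be functional and give an octanoic acid titre at least comparable to the split enzyme's, and probably somewhat higher, at both 48 and 72 h. The size of any gain depends on how far enzyme supply limits production. Recording cell density would separate output from growth, and a gain should be credited to the whole construct, including its expression and assembly, without implying faster catalysis.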